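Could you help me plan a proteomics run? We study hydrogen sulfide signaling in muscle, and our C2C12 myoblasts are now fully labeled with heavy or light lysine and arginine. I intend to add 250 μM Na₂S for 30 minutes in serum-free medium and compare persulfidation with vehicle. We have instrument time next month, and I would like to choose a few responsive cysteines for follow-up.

A quick ranking could send you after cysteines that are merely noise around an unchanged baseline. Brief sulfide pulses can raise almost no sites, as in HEK293 cells, even where polysulfide or hours of slow-release donor raises most. Findings are mixed, though. Sulfide salts can increase total persulfidation in other cells over 1 to 24 hours, and nobody has established why, so test your myoblasts.

1. Above all, pilot your pulse against vehicle, alongside 200 μM Na₂S₄ for 30 minutes. Retain this polysulfide control throughout.
2. If only Na₂S₄ works, make it the main treatment for mapping susceptible cysteines. For sulfide signaling itself, try several doses and durations in cells, because purified proteins may respond differently.
3. Stop treatment with trichloroacetic acid and label the denatured proteins with iodoacetyl-biotin. Combine heavy and light samples, digest, reserve some input, and bind the rest to streptavidin. Release persulfide peptides with TCEP, which leaves ordinary thiol peptides behind, and alkylate with iodoacetamide.
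4. Divide every ratio by the median ratio of the input's non-cysteine peptides. Do not center the eluate, since an effective donor moves most of it.
5. Remove eluted peptides lacking cysteine, which may exceed 40%. Use four replicates with label swaps and require values in three. Call hits at a 1.3-fold increase and p ≤ 0.05 by a one-sample t-test of log ratios. A handful may be noise unless they survive multiple-testing correction.
6. Assess disulfide-linked false positives by counting bead-retained peptides with both labels. Expect about 1-2%.
7. Plot the distributions together. Flat sulfide beside shifted polysulfide supports a real lack of detectable induction, which you should cross-check by measuring total persulfidation after identical treatment. Two flat distributions call for checking reagents, enrichment, and normalization.

Detection favors abundant proteins, so a flat result leaves rare sites and other sulfide effects open. Repeated dosing, oxidative stress, or oxidized stocks may also change the outcome.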